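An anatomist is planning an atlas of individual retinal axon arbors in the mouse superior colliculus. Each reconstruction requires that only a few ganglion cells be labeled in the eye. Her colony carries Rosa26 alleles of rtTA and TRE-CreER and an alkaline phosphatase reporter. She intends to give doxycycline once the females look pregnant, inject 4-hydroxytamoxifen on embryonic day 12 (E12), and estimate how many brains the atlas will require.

The atlas depends first on when doxycycline begins. Give it from E2–E4, dated by the vaginal plug, and continue until a day after the E12 injection. A Tet-responsive promoter left idle beyond about E5 can lose inducibility, probably through epigenetic silencing. By the time pregnancy shows, few cells can make CreER, and extra 4-hydroxytamoxifen cannot activate an absent protein. Because the window is only coarsely mapped, confirm it with pilot litters. Estimate animal numbers from the usable fraction after an early start, since a late start may supply no axons at all.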